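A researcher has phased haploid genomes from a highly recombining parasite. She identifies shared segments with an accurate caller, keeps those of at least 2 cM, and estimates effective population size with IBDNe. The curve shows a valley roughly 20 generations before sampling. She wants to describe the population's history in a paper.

Question 1: Segments from g generations ago average 50/g cM. Must the valley therefore come from segments near 2.5 cM?

Answer: No. An artifact's position need not match the age of its source. Correctly called segments from immediate relatives, with ancestors under 1.5 generations back, can be partly responsible. Deleting them in simulations makes the valley much shallower.

Question 2: Would a 4 cM minimum solve the problem?

Answer: It would not, because relatives share long segments that pass the filter. She would also get older estimates that are less precise or biased downward. She should stay near 2 cM.

Question 3: What should she do before publishing?

Answer: Lacking real segment ages, she should calculate each pair's shared length over map length, then rerun after pruning at several thresholds reaching the sibling range of 25% to 50%. This substitute is unvalidated, overpruning can inflate recent sizes, and experience across laboratories is mixed, so she should test it on simulations resembling her data. Without outside evidence, she should report the overall trend and flag the valley as a possible artifact.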